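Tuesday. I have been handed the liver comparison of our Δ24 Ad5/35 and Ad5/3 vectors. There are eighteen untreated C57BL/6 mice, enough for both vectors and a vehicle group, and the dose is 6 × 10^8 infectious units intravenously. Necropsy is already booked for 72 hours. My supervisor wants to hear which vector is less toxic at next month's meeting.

Terminal blood will cover injury linked to viral gene expression, which can be severe. But capsids can kill Kupffer cells almost immediately, and that enzyme rise could fade before necropsy. I need a 12-hour sample too, so I'll inject at 8 pm and bleed everyone at 8 am. Both samples get ALT, AST and LDH against vehicle, and I won't call anything safe from just one.

Some vectors only raise enzymes early in BALB/c mice, but reports conflict and my strain differs. I'll request a few extra animals to check the timing first.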